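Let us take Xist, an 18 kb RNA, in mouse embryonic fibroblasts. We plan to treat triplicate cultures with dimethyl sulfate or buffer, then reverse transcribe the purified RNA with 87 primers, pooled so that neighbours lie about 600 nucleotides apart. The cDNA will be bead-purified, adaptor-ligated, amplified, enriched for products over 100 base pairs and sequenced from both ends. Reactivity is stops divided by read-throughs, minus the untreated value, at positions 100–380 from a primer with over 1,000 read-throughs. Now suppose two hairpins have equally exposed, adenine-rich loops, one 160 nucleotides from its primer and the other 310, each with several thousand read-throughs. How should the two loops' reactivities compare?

Picture an adenine in either loop. During the minutes of DMS exposure, it sits in the nucleus with a small chance of being methylated, and it has no primer yet. Once the reagent is quenched and removed, its record is fixed. The RNA can unfold during extraction and waiting, but the methyl mark remains.

Distance first matters when reverse transcriptase approaches. Fewer enzymes reach 310 nucleotides than 160, because some stop on the way. However, you divide stops by the enzymes that passed that same position, so this attrition cancels. Several thousand read-throughs give tens of stops at a reactivity of roughly 1–2%, enough to compare loops containing several adenines.

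The cDNA then faces beads, ligation, PCR and sequencing, which do discriminate by length. Could that distort the ratio? Both products clear the 100-base-pair selection comfortably. Beyond that, what matters is how well a stopped cDNA is recovered relative to the longer ones in its own denominator. A smooth penalty on length inflates both loops by a similar factor. Losing the longest products inflates the distant loop somewhat more, but a large difference would need recovery to collapse not far beyond 310 nucleotides. With primers 600 apart and ordinary library sizes, my rough estimate is a bias of a few tens of percent at most.

You should therefore expect similar reactivities, with both loops clearly above paired bases. The distant one will probably be a little noisier and perhaps slightly higher, but nowhere near in proportion to its distance.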